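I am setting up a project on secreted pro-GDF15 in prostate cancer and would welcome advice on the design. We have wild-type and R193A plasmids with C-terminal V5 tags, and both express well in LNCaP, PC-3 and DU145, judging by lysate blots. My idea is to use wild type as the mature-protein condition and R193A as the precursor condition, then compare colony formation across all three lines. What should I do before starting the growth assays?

Establish what R193A becomes in each of your three lines. Their proteases may differ, and removing the usual site does not prevent cutting elsewhere. This mutant resists processing in SW480 but still gives mature-sized protein in Caco-2. The evidence for that escape is limited to immunoblots in one line, so it cannot predict your hosts.

1. Search the whole precursor, including the mature domain, for two arginines separated by two residues. Each match is only a candidate, because folding may hide it. The motif at 209–212 is a suggested but untested backup site.

2. Predict fragment masses at 0.11 kDa per residue, adding tags and glycans, and note which fragments keep V5. Cutting at the second motif removes just 16 residues from the mature chain, under 2 kDa, so the product could look normal.

3. Put empty vector, wild type and mutant into all three lines, with SW480 as a reference. This comparison matters most.

4. Probe conditioned medium for V5 on reducing gels. Look for precursor around 35–40 kDa and mature protein around 12–15 kDa, allowing for the tag. Lysates can show almost only precursor even for wild type, and nonreducing gels show dimers.

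5. Calculate mature / (mature + precursor) from the band signals, and compare mutant with wild type within each line. Precursor held in the extracellular matrix can inflate this fraction.

6. Wherever mature protein persists, try a convertase inhibitor and a metalloproteinase inhibitor separately. Test the suspected site with a double mutant, confirming that it is still secreted, or identify the fragment's N-terminus.

7. Use R193A as a precursor condition only in lines where mature protein is negligible. For the others, change the construct or replace the line.

Without these checks, a difference in colony formation could look like a line-specific response to precursor when one line simply makes more mature GDF15.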